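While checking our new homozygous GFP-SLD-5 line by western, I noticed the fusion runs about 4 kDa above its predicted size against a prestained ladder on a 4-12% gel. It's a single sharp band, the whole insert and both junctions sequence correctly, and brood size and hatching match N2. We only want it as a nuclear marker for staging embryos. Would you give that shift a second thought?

No, I'd go ahead and use the line. A 4 kDa difference on a fusion of roughly 55 kDa is within the ordinary error of SDS-PAGE. Prestained markers are only approximate, and their apparent sizes change with the gel and running buffer. Proteins also migrate a little differently depending on their charge and composition, and any linker or extra tag left out of the prediction adds a bit more.

Your other checks are the ones that matter. The sequence confirms the construct, a single sharp band argues against appreciable cleavage, and normal brood size and hatching in a homozygote show that the tagged version of this essential protein works.

For staging, expect the nuclear signal to disperse at nuclear envelope breakdown and return as the daughter nuclei form. Take a transmitted light image alongside the GFP so that you don't undercount cells that are in mitosis.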